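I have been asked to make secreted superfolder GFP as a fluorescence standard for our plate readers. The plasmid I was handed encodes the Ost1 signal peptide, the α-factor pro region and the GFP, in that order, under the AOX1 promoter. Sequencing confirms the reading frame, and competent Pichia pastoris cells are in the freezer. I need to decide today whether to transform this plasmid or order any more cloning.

Ost1 already gets this GFP into the ER, so the pro region is dispensable. In wild-type Saccharomyces cerevisiae I would remove it, because there it increases Vps10-dependent loss to the vacuole. But my host is Pichia, where vacuolar GFP is negligible and this hybrid secretes well. I will transform the plasmid as it stands.

Experience varies between labs, so my routine blot of medium and cells will confirm yield and product size. For a different protein, I would compare Ost1 alone, the hybrid and the complete α-factor leader.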